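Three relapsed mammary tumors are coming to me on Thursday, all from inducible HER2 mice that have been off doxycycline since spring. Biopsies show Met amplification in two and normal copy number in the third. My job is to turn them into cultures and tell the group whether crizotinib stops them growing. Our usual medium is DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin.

What will activate Met once the stroma is gone? Even amplified cells may need HGF, and nothing in our recipe reliably replaces it. If they sit idle in vehicle, I could mistake them for resistant.

So most of each digest gets 250 ng/mL recombinant HGF on Thursday itself, with a small dish left unsupplemented and no doxycycline anywhere. I'll compare early passages with the tumors by Met qPCR, normalized to a reference gene and normal tissue, in case amplification slips away. Once vials are frozen, I'll lower HGF as far as growth and copy number allow.

All three lines then get three days in vehicle, HGF, 500 nM crizotinib, or both agents. I'll compare doublings, log2(final count/starting count), within each HGF level, and make no resistance call where controls stayed flat. Dependence should appear as an HGF-driven gain that crizotinib erases, with phospho-Met following suit.

The evidence is slim and other labs' findings vary, so my unsupplemented dishes are the check. Any line that thrives there and stays amplified can do without HGF.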